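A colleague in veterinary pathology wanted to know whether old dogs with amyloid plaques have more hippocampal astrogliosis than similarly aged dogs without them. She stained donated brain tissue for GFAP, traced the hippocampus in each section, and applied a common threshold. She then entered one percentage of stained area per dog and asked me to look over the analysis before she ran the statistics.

I told her that one percentage could miss a focal response. If astrocytes cluster near deposits while others lose GFAP, coverage can even drop below that of controls. She should run Analyze Particles on her existing masks, choosing a minimum size on pilot images that excludes most lone astrocytes. For each dog and subregion, she should report both total and retained area as percentages of region area, since they may move oppositely. The evidence comes from mice and is inconsistent, so she should check against an amyloid co-stain whether her dogs have plaque-associated clusters.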